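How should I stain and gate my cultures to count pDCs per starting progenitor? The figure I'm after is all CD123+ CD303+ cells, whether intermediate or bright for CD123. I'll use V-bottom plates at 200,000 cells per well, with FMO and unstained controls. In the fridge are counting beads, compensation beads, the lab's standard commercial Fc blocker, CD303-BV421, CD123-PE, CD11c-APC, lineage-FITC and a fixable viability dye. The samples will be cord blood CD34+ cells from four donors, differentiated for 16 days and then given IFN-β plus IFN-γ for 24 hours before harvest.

Sixteen-day CD34+ cultures usually contain monocytic and other myeloid cells alongside pDCs, and many of these express intermediate CD123. Because the count includes that range, its specificity rests heavily on CD303. The final IFN-γ treatment matters here, since it strongly induces CD64, the high-affinity Fc receptor, on myeloid cells. CD64 binds mouse IgG2a well, an isotype used for some common CD303 antibodies, and a standard commercial blocker may not fully suppress that binding. The risk is a convincing CD123-intermediate, CD303-positive population that carries no real CD303.

The planned controls would miss this. An FMO omits the antibody and therefore cannot show where it binds through its Fc region, while unstained cells show only autofluorescence. The viability dye removes sticky dead cells, but these cells would be alive. Lineage and CD11c gates would remove some, though immature myeloid cells can be dim for both, and strict CD11c exclusion could discard wanted cells. Keeping only CD123-bright events would change the requested quantity. Agreement among four donors would not help, since all receive interferon.

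Two precautions are therefore justified. First, supplement the blocker with excess human IgG, for example 10% human AB serum, for 15 minutes before and throughout antibody staining. Second, include for each donor an interferon-treated well in which a matched BV421 isotype control replaces CD303. If it resembles the FMO, the FMO boundary stands. If it stains the CD123-intermediate cells, increase the block and stain fresh aliquots before accepting the count.

Stain for viability in protein-free buffer, wash, block as above and add the four antibodies, using the compensation beads for their single-colour controls. Gate live, lineage-negative singlets, then all CD123-intermediate and bright CD303-positive cells, recording CD11c descriptively. Use counting beads in an unwashed harvest aliquot to obtain total live cells per culture, multiply by the gated fraction of live cells, and divide by the CD34+ cells seeded, allowing for any splits.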